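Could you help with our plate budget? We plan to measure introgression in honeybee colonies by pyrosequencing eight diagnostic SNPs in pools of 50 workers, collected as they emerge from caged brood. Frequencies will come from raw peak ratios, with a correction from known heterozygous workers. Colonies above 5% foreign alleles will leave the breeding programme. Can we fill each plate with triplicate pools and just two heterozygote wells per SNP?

Bees drifting in from other hives would normally be the first objection, but caged brood rules them out. What catches my eye is that you'll decide close to zero, with standards only at one half. A detector that reports a little signal for nothing at all inflates small fractions most, while scarcely disturbing an even mixture. Your heterozygotes could therefore look perfect, and your triplicates agree, while background at the foreign allele's position gets a pure colony rejected.

I know this problem from iPLEX, where the stray area is probably baseline noise. There, subtracting each peak's area uncertainty before forming the proportion can make homozygote clusters much tighter, with heterozygotes staying almost where they were. Your instrument may be cleaner, and may offer no equivalent number, so treat this as something to check.

Give the first plate to individuals of all three genotypes at each SNP. If you have per-peak uncertainties, calculate proportions with and without subtracting them, setting negatives to zero. Adopt subtraction only if homozygotes tighten and a known 5% mixture remains detectable, since it could erase a weak real peak. Then convert pool readings by straight lines joining the native homozygote mean at 0, the heterozygote mean at 0.5 and the foreign homozygote mean at 1. Reserve wells for all three on later plates, and budget your triplicates from what remains.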